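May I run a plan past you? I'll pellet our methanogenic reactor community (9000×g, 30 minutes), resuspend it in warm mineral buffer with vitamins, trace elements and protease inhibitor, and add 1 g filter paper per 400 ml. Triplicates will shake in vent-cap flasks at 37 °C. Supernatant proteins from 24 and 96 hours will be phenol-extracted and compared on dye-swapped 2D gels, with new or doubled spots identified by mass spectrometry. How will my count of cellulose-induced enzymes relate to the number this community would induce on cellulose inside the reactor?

The step that concerns me most is the flask. Brief air exposure during pelleting might induce a few stress proteins, but vent caps admit oxygen continuously, shaking dissolves it, and your buffer has no stated reductant. Facultative organisms may preserve anoxic pockets, but you have discarded much of the soluble food that would fuel their oxygen consumption. Methanogens and strictly anaerobic cellulose degraders will probably be inhibited while oxygen-tolerant organisms take over. Oxidases and other new spots could then reflect four days of aeration.

The paper also acts as an affinity adsorbent. Many cellulases bind cellulose tightly or sit in cell-bound cellulosomes, so they will leave with the solids before phenol extraction. That could remove much of what you want even without oxygen.

Finally, comparing 24 with 96 hours does not isolate induction. Enzymes already induced by 24 hours can be missed, while proteins released by dying cells, and preserved by your protease inhibitor, can appear induced. Dye swapping corrects neither problem.

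I expect you to identify far fewer true cellulose-induced enzymes than the community would make in the reactor, possibly almost none, with your raw spot count padded by oxygen responses, lysis and population change. Handle the biomass anaerobically and use reduced medium with resazurin in sealed, pressure-rated bottles under N₂/CO₂. Confirm methane production and paper loss, include time-matched bottles without cellulose, and extract the paper-bound and cell-associated proteins as well as the supernatant.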